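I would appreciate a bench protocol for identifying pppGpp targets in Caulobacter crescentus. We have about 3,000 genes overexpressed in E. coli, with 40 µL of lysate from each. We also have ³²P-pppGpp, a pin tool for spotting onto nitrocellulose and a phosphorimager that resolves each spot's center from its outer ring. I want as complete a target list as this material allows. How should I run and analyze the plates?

Most people would screen with probe alone and then challenge the hits with GTP. That order can lose selective targets. Host GTP-binding proteins capture pppGpp, and overexpressed ones broaden the plate distribution, pushing modest signals below the cutoff. Unlabeled GTP should reduce this interference, but it can reveal an overlooked protein only if you include that well.

1. Commit lysate to two full passes, one with no competitor and one with 100 µM GTP. This matters most, so use only leftovers for repeats.
2. Try both conditions on empty vector, a GTPase and an established selective binder. The first two signals should fall while the third remains distinct. If not, titrate GTP.
3. Combine 10 µL lysate with 10 µL of roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with or without GTP.
4. Leave for 10 minutes at room temperature, spot about 2 µL, dry and image.
5. Compute fraction bound = (inner signal − inner area × outer-ring signal per area)/total signal.
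6. Within each plate and condition, compute Z = (fraction bound − plate mean)/plate standard deviation, excluding added controls.
7. Advance every well above 2.5 in either pass. Demanding both would throw away each pass's unique finds.
8. Treat hits present with GTP as possibly selective, and those lost with GTP as probable binders of both nucleotides. Examine the underlying fractions, because Z can climb just through a narrower distribution.
9. Purify candidates and measure binding curves, including unlabeled competitors.

The evidence for added targets is narrow, and the background explanation has not been tested separately. You can judge your own gain by counting confirmed binders found only with GTP. Regard 100 µM as a starting concentration, and remember that a protein resistant to it may still respond to millimolar GTP inside cells.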